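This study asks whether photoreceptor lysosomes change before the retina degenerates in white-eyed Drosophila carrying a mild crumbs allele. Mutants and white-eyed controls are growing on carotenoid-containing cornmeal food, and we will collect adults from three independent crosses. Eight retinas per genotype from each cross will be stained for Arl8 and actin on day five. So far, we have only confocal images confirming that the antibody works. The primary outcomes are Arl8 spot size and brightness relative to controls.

Adults will receive 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness daily at 25°C. The phenotype needs light, so protective dimming risks a false negative. With dark nights, this mutant's retina stays intact for ten days.

Before comparing genotypes, we will require intact mutant rhabdomeres and rows of Arl8 compartments in controls. Missing rows with few clusters will prompt a brighter repeat, since the minimum effective intensity is unknown. Any additional mutant will get its own brightness and duration pilot, because some degenerate despite dark nights.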